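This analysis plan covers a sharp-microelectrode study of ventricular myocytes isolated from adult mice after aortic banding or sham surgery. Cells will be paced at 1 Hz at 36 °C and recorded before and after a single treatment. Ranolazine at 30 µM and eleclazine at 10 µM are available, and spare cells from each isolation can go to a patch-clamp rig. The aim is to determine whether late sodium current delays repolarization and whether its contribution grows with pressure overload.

1. Specify a separate prediction for each compound, with eleclazine as the primary test. Eleclazine is expected to shorten APD90, and ranolazine is expected to prolong it. Although both inhibit late current, ranolazine presumably affects other currents too, even in a species with negligible IKr. Its response therefore cannot measure the late current's contribution, and the arms will never be pooled.

2. Allocate cells from both surgical groups to each drug and to time-matched vehicle. Sham cells are expected to respond to eleclazine and will not be treated as a negative control.

3. Run a pilot to set sample sizes. The predictions have a narrow evidence base and may not carry over to banded hearts, so they specify direction only.

4. Verify block in spare cells at the same concentrations. Apply a one-second pulse from −120 to −20 mV once every ten seconds. Repeat with N-methyl-D-glucamine replacing external sodium and subtract that trace. Integrate the difference over 350–800 ms and normalize to cell capacitance.

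5. Calculate the primary outcome for each cell as 100 × (post-treatment APD90 − pretreatment APD90)/pretreatment APD90. The secondary outcome is the change in triangulation, APD90 − APD25, which detects effects restricted to late repolarization.

6. Compare each drug with vehicle, accounting for cells that share a mouse. Then test whether the eleclazine effect differs between banded and sham animals.

7. Interpret the results by fixed rules. Eleclazine shortening in sham cells supports a basal role for late current, while a claim of an increased role requires a greater response after banding. Confirmed block by both drugs with opposite APD90 changes suggests additional ranolazine targets, without identifying them. A lack of shortening with ranolazine will not count against a role for late current.

8. Restrict conclusions to isolated mouse cells at these concentrations and this rate. Faster pacing, intact hearts and human myocardium may behave differently.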